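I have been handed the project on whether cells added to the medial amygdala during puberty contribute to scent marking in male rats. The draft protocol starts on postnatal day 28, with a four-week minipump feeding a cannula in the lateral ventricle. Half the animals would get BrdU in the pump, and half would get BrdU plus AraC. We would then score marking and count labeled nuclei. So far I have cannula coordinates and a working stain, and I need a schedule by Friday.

Before I book surgeries, I need to ask where these cells divide. Drugs infused into the ventricle act mainly on progenitors beside it, probably because they are cleared before traveling far. Even over four weeks, they appear neither to label nor to reduce new cells in the medial amygdala. I don't know where my progenitors sit, so I should assume that the pump misses them. As drafted, even my controls could be nearly blank.

Injecting BrdU would fix the labeling, but AraC could still be doing nothing in the amygdala. Normal scent marking would then tell me nothing about those cells. That makes a separate check of AraC the most important part of my schedule.

First, I will take BrdU out of the pumps and inject it intraperitoneally in both groups, once daily throughout treatment. The customary range is 50–200 mg/kg. No dose is established for this purpose, so I want the lowest that gives reliable counts without slowing growth. Injections catch only some divisions, so my counts will be relative.

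Second, I will run a small AraC versus vehicle pilot with those injections. I will count the medial amygdala and, as a positive control, the anteroventral periventricular nucleus.

Third, I will calculate knockdown for each region as 1 − (mean AraC count ÷ mean vehicle count).

Then I can decide. If counts fall in both regions, the behavioral study goes ahead. If they fall in neither, I check delivery and dose. If they fall only beside the ventricle, the pump works but probably misses my progenitors. I would then need local infusion, with its own validation, or a different target.

The evidence for limited reach is qualitative and supplies no distance cutoff, so the atlas cannot settle this for me. Friday's schedule will put the pilot first and leave the main cohort unordered.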